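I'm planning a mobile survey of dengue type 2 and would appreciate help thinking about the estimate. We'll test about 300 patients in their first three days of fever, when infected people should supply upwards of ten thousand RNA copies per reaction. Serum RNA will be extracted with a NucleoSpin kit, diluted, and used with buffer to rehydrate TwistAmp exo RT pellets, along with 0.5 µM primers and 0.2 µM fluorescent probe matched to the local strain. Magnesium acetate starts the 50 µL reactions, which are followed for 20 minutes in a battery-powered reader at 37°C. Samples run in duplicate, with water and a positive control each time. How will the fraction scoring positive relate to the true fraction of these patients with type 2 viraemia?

My first thought is the temperature, since 37°C is a little below the roughly 40–42°C usually used for this chemistry, and a field heater may drift. Could the reactions slow enough to miss infections? The recombinase, polymerase, reverse transcriptase and exonuclease all work well at 37°C. With ten thousand or more copies and matched oligonucleotides, I'd expect signal in roughly five to ten minutes. The reaction would have to take two to four times as long to miss the cutoff, whereas a few degrees should cost only a few minutes. That could matter near the detection limit, but these samples should be well above it.

Then I wonder about losses during extraction and dilution. The stated copy number is already per reaction, though, and a working assay of this kind typically detects roughly tens to hundreds of copies. Even an unexpected tenfold loss should leave enough. An occasional patient with unusually low viraemia could be missed, but sampling in the first three days of fever keeps that group small.

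Could other serotypes push the count upwards? The method tolerates a few mismatches, but dengue serotypes differ substantially in sequence, and fluorescence requires both primers and the probe to recognise the target. With a type 2 design, I wouldn't expect that to add appreciably to the positives.

I therefore expect the fraction scoring positive to closely match the true fraction with type 2 viraemia, with no correction needed for running at 37°C. With about 300 patients, sampling uncertainty is at most roughly six percentage points either way at 95% confidence, probably more than any assay bias. Provided the controls behave, I'd report the observed fraction as the estimate for these early febrile patients.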